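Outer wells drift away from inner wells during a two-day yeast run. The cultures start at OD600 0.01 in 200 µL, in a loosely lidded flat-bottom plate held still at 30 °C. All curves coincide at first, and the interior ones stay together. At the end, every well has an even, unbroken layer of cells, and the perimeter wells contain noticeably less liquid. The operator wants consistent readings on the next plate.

Such drift arises because perimeter wells lose water fastest, which concentrates their medium and alters their readings. Static yeast replicates can also diverge when a sparse inoculum produces separate colonies that the beam samples unevenly. These wells all have continuous lawns, however, so that cause is excluded and adding cells will not help.

Treat this as ordinary evaporation. Fill the perimeter with sterile water, put cultures in the inner sixty wells and use a well-fitting lid. For the existing run, analyze the interior wells and record the exclusion.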